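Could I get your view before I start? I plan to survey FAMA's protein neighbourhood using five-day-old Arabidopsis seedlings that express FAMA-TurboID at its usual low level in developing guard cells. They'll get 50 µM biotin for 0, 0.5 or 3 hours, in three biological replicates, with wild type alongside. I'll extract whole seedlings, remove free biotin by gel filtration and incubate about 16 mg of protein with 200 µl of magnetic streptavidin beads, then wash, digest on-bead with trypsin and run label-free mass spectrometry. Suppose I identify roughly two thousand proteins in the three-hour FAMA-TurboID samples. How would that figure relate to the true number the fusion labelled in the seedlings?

Imagine we report two thousand labelled proteins and turn out to be badly wrong, although the replicates agreed, FAMA appeared and wild type lacked it. Working backwards, we reach the digest. Trypsin releases peptides from everything on the beads, while the biotin-bearing peptides mostly stay bound. An identification therefore shows that a protein was on the beads, without showing that it was labelled.

How much could that matter? Developing guard cells are a small fraction of a seedling, and FAMA is scarce within them, so nearly all our 16 mg is irrelevant protein. If just 0.01% survives washing, we have 1.6 µg of background, enough for a modern instrument to identify a thousand or more proteins. Naturally biotinylated carboxylases add to it. This is very likely, and wild type will reveal it provided we compare intensities protein by protein.

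The loss that wild type cannot reveal runs the other way. Scarce or lightly labelled neighbours may fall below detection amid that background, leaving no trace in either line. Some such loss is likely with this bait. Wholesale loss through free biotin blocking the beads is much less likely, because we remove it by gel filtration, and a blot of the unbound fraction can check capture.

So we should expect two thousand to greatly overstate the labelled proteins we have detected, with wild type giving a list of similar length and largely the same names. As a rough estimate, tens to a few hundred will be convincingly enriched, more at three hours than at half an hour. That enriched set is the number to report, though it will miss faint targets and cannot give the exact total labelled in the seedlings. To separate FAMA's particular neighbours from labelled nuclear bystanders, we should add nuclear TurboID driven by the FAMA promoter.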